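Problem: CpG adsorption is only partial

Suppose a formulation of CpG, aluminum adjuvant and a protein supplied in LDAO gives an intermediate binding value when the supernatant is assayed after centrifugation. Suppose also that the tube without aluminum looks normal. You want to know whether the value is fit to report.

Check for CpG loss without aluminum. In low-phosphate saline, 0.05% w/v LDAO removes CpG 1018 from solution, invisibly at pH 7.0. Missing CpG is thus not necessarily adsorbed, and your control shares the detergent.

Outcomes differ from lab to lab, so use your own CpG and buffer. Process replicate aluminum-free tubes with and without your final LDAO exactly like samples, reading at 260 nm against matched blanks. A fall with LDAO beyond replicate scatter shows interference.

Reduce LDAO as far as the protein allows, recheck recovery with protein included, and then repeat the binding measurement.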